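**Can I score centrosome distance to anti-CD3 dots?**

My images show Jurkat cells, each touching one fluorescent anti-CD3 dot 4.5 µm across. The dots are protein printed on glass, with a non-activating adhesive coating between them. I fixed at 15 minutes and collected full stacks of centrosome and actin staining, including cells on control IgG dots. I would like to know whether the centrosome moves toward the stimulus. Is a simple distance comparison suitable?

**Top answer:** The standard approach reads a short centrosome-to-stimulus distance as polarization, and its weakness is that some stimuli can end up inside the cell. Jurkats can engulf anti-CD3 beads of the same diameter as your dots, so a bead may neighbor the centrosome without marking a surface synapse.

Your dots, though, are printed on glass. The cell has no object to wrap up and carry inward, and each dot's position stays on the coverslip. Your distance comparison is suitable as it stands.

Locate the centrosome in each stack, then record its height above the glass and its sideways offset from the dot's center. The distance is √(height² + offset²). Keep both components, because a polarized centrosome should be low and also over the dot. Report height as a fraction of cell height as well, since activated cells may flatten.

Apply identical measurements to the control IgG dots and let that distribution define any cutoff. Work through randomly selected fields without picking attractive cells. A reproducible shift toward the anti-CD3 dots can then be read as polarization.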